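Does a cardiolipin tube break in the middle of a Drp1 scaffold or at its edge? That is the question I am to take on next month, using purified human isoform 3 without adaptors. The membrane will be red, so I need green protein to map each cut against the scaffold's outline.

Those outlines must represent functioning protein. Alexa 488 maleimide on native cysteines would be quickest, but it leaves essentially no lipid-stimulated GTPase activity, so it's out. Either GFP fusion costs activity too, and labs disagree about which end is preferable.

I'll make the C-terminal mEGFP version and examine it unmixed, with wild type for reference. Does it stay on tubes after washing? Do cardiolipin liposomes speed its phosphate release? If either answer is no, I'll try N-terminal mEGFP or BODIPY-FL iodoacetamide. If both are yes, I'll map cuts using half fusion and half unlabeled Drp1.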